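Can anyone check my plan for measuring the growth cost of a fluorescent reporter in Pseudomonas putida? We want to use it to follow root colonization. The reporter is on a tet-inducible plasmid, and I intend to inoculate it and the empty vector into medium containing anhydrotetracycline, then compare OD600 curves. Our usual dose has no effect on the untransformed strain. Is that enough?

**Best answer:** I would delay the inducer. In E. coli, giving it from the outset can inhibit empty-vector carriers even though untransformed cells are fine, and that depressed baseline can conceal a protein's cost. Let triplicate cultures reach OD600 0.5, divide each between inducer and solvent, and compare the doublings lost by reporter and empty vector. That density may not transfer to Pseudomonas, so verify that induction leaves your empty vector unaffected. If a mild cost needs a longer window, try 0.1, 0.25 and 0.5 on the empty vector, and take the earliest harmless one.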